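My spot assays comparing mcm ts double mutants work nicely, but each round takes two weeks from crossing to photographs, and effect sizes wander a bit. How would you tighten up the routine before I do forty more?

I'd separate strain building from testing, since much of those two weeks is probably construction, and standardise the cultures and temperature, which are the usual sources of drift.

1. Cross in staggered batches of eight to ten. Freeze two or three independent segregants of each double, plus singles and wild type from the same cross. A repeat then takes about a week from the freezer.
2. Keep everything at 23°C until spotting, and use fresh streaks to limit suppressors.
3. Dilute overnights, regrow for two doublings and adjust to OD600 0.2. Make fivefold dilutions in a 96-well plate and spot 3 µl with a multichannel.
4. Pour 25 ml plates from one batch of medium and dry them for two days.
5. Put wild type and both singles on every plate, and compare only within plates.
6. Pilot each mcm allele at 2°C intervals, then use 23°C and the two temperatures where it just starts to struggle. Keep plates unstacked on the same shelf beside a thermometer, since one degree can change the effect considerably.
7. Photograph at 48 and 72 hours with fixed lighting and exposure.

Spots are semiquantitative, so one dilution step of wander is normal. Run all forty twice this way, and save growth curves or colony counts for the subtle interactions you want to put numbers on. If a double outgrows its mcm single, blot both for the mutant protein after a temperature shift before interpreting it, since an unstable protein may simply have been restored, by the deletion or by a suppressor.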